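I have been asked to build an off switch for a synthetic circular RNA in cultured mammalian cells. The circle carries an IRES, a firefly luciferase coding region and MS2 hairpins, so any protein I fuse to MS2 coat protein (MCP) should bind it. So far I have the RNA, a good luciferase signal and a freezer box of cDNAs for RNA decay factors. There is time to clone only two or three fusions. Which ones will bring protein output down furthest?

The usual approach is to cross off everything that works on caps or tails and pick a known circle-decay factor such as YTHDF2. Its flaw is that an enzyme's substrate poorly predicts what it does when tethered. Catalytically inactive CNOT7 still represses, whereas the decapping enzyme DCP2 can fail to, even though its partner DCP1A works. Recruitment of other machinery might explain this, but that is unproven.

So my first clones will be MCP fusions of CNOT7 and DCP1A. I can expect either to remove about nine tenths of the output or more. YTHDF2 is likelier to remove under half, although that estimate applies to backspliced circles and is only a rough guide. My reserves are TOB2, CNOT2, CNOT4 and ZC3HAV1, whose support comes from plasmid reporters.

Here is my bench plan.

1. I will treat the circles with RNase R and check them by electrophoresis, since digestion only enriches them. Effectors will go in as capped, tailed mRNA. A plasmid reporter would not be a fair substitute, because effectors could act on splicing or the linear precursor.
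2. I will seed 20,000 cells per well in a 96-well plate. The next day, each well gets 100 ng of effector, firefly circle and hairpin-free Renilla circle at 6:1:1.
3. At 48 hours, I will divide firefly/Renilla with each effector by firefly/Renilla with Flag-MCP, hoping for 0.1 or less.
4. I will confirm that repression needs the hairpins and that raw Renilla holds steady, then find the onset and lowest effective dose.
5. Before writing "degraded", I will run junction-spanning RT-qPCR. Unchanged RNA would suggest translational repression, though RNA stuck in endosomes can hide decay. CNOT7 D40A will test the need for catalysis and will never be my negative control.

The evidence for synthetic circles is thin, so my own plate must settle this for my cells, IRES and hairpin position. I will not promise complete shutoff.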